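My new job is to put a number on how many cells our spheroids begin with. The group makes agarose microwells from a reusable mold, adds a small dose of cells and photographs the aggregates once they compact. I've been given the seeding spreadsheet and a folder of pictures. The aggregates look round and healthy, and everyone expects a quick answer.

It's tempting to copy the spreadsheet, but that only tells me the most they could have started with. The gel may rip slightly as the mold comes away, and a cell can wedge in a rip without adhering at all. Polishing or coating wouldn't rule that out. I could be missing a tenth to a half, and waiting a few days would free only a minority. Roundness tells me nothing about the cells that never arrived.

Those proportions are too weakly supported to borrow, so above all I need to see our walls. I'll fix a starting time, put fluorescent cells in several spare wells from each casting, and scan from the lip downward, tallying everything outside the aggregate. About ten counted dispenses of stirred suspension will tell me what went in. Input minus my tally is the starting number, and nuclei in a few fresh aggregates should agree.

I'll hand back both seeded and measured values, with standard deviation, well count and time. If the walls are empty, I can use the input as it stands.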